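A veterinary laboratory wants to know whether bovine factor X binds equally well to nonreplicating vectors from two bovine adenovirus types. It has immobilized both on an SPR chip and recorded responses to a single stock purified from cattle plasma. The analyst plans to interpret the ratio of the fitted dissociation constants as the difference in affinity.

Write each response as R = B + E, where B is binding and E is any disturbance from active factor Xa in the stock. Then R₁ − R₂ = (B₁ − B₂) + (E₁ − E₂). Sharing a stock equalizes Xa exposure, but susceptibility varies by type, so the last term need not vanish. Since E is unknown, eliminate its source: incubate the factor X with 125 µM GGACK, a covalent inhibitor, for 30 minutes on ice, dialyze, and remeasure both vectors on fresh surfaces. Evidence for E is informal, so estimate it against mock-treated stock on another chip.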